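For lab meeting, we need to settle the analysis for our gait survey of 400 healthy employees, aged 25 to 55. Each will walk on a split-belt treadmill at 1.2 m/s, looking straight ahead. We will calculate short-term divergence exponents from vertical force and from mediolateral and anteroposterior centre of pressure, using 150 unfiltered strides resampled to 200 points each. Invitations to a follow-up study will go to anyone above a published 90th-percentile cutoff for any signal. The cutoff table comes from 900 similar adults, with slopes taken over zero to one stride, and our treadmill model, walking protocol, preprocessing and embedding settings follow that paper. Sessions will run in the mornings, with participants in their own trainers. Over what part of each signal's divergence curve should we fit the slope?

What does the slope have to do here? I need it to place each employee against a published cutoff, so it must be the same quantity that produced that cutoff. The table used zero to one stride.

Could a shorter window be better? Divergence curves usually rise steeply and then bend, so half a stride might describe the initial divergence more faithfully. But that would generally give a steeper slope, and I would be inviting people because I had changed the definition. Choosing the straightest region separately for each signal has the same defect.

Does it matter that vertical force and anteroposterior centre of pressure repeat every step, while mediolateral centre of pressure repeats every stride? It affects the shapes of the curves, but the reference signals had those rhythms too, and each has its own cutoff.

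What about leaving the data unfiltered? Noise affects nearest-neighbour distances and the early rise, and series length affects the exponent as well. However, the treadmill model, protocol, preprocessing and embedding all follow the paper, so filtering now would introduce a mismatch. The populations are similar, and I see no specific reason for morning sessions or personal trainers to favour another window.

Will the cutoffs select one person in ten? Only for each signal separately. If the three were independent, the fraction exceeding at least one would be 1 − 0.9³ = 0.271, or about 108 people (0.271 × 400). If they agreed perfectly, it would be 40 (0.1 × 400). I would expect something in between, which affects follow-up numbers but leaves the fit unchanged.

So where do I fit? I would use zero to one stride for all three signals, meaning lags 0 to 200 of the resampled data, with slopes expressed in the table's units. I am very confident that this is the right window for these cutoffs, and I would run the analysis as planned.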